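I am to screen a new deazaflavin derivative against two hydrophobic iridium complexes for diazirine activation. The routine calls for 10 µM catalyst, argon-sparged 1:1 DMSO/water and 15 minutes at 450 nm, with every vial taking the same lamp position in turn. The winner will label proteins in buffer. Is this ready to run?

Uneven lighting is the obvious worry, but the single lamp position deals with that. I am less easy about giving chemically unrelated candidates one medium, because any common condition flatters whichever candidate it happens to suit. An antibody that blocks human BAK protein after incubation on ice can seem useless against mouse BAK, which it needs warmth to bind efficiently.

My equivalent of the ice is a solvent that suits iridium. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so DMSO-rich mixtures understate its activity. I can only suspect this of the derivative, but I could be discarding a good catalyst.

I will therefore also run it in phosphate-buffered saline, pH 7.4, with just the 2% DMSO from the stocks. I will compare conversion in both media at 1, 2, 5 and 15 minutes, and judge the derivative on the buffer results.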